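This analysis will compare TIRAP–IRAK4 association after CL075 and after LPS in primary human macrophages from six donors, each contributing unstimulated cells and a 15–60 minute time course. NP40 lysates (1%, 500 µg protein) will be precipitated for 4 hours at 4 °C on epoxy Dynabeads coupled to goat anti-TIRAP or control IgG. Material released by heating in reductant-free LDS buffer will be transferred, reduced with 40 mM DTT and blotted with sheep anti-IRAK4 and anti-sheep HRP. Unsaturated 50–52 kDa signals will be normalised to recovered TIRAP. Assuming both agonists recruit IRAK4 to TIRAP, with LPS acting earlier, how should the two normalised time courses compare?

Epoxy beads hold the antibody covalently, and elution without reductant keeps its chains joined, so little goat IgG leaves the beads before DTT is added. Anti-sheep HRP could recognise goat heavy chain near 50 kDa, but any trace should be similar across time points and cannot plausibly create an agonist-dependent rise. Signal above the control IgG and unstimulated lanes will therefore be read as recruited IRAK4.

Both IRAK4/TIRAP curves should rise above baseline, with LPS rising and probably peaking earlier, and CL075 building later in the hour. Timing will be compared within each donor. Earlier recruitment need not mean a higher peak, and an LPS maximum at 15 minutes would mean it peaked around or before that first sample.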